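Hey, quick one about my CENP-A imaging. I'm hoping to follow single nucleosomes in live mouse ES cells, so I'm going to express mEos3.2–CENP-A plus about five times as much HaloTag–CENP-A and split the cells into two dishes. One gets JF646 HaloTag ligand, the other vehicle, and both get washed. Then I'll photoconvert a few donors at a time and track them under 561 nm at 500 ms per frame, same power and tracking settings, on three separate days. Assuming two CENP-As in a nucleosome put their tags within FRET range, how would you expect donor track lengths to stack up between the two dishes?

A newly made mEos3.2–CENP-A joins a pool of HaloTagged and endogenous CENP-A before being loaded into chromatin. With a fivefold HaloTag excess, at most about five in six donors acquire a HaloTagged partner, and fewer once endogenous protein and incomplete labelling are counted. Centromeric loading occurs mainly in G1, so expression should span at least a cell cycle. Once incorporated, the molecule stays through labelling, washing and transfer to the microscope, and moves little in 500 ms. Its track therefore usually ends through bleaching or a long dark period, well before it leaves the nucleosome.

Under 561 nm light, the converted donor is excited repeatedly, with a small chance of damage each time. A nearby JF646 offers a fast alternative route out of the excited state, reducing the opportunity for bleaching. The donor becomes dimmer but survives longer. Dimming could break tracks if transfer were nearly complete, but two bulky tags generally keep the chromophores several nanometres apart, favouring partial transfer, and long exposures of a nearly stationary spot help detection. If the acceptor bleaches, the donor simply returns to its ordinary behaviour.

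Could stray ligand give the same protection? It would have to sit within roughly 5 to 7 nm of the donor for much of the track. One randomly placed dye within that distance corresponds to roughly millimolar concentration, far above any plausible residue after washing. Non-specific binding should therefore contribute little. Dye on neighbouring CENP-A nucleosomes could add some transfer, so protection strictly reports proximity.

Donor tracks should be longer on average in the JF646 dish, with a more pronounced tail of dimmer, long-lived spots superimposed on an unpaired population resembling the vehicle dish. As a rough guide, 50% transfer would double the bleaching lifetime of paired donors, with a smaller gain across the whole dish. The increase reflects donor photostability, and does not imply that the nucleosomes themselves have become more stable.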